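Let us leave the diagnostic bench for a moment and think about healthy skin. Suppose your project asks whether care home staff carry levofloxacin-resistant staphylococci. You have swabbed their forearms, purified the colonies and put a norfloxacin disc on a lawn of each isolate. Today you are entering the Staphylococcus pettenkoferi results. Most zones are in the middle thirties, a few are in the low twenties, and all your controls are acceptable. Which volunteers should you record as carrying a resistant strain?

The usual approach counts every zone of at least 17 mm as free of levofloxacin resistance, and its flaw is that one cutoff has to serve a whole genus. This species starts from about 36 mm. Mutations in the drug's targets can bring it down to 22–25 mm, which leaves a resistant strain well on the passing side. You would undercount carriers, and your controls would look perfect, because they only show that the assay was performed properly.

So begin with a secure species identification, and then make the comparison that matters most: set each zone beside what is normal for that species. For S. pettenkoferi, hold back any passing result under roughly 30 mm and measure the levofloxacin minimum inhibitory concentration, or MIC, by broth microdilution. Since your question concerns levofloxacin itself, test any isolates that fail the screen too, as some resist only norfloxacin. If you were guiding treatment of a blood or bone infection, you would consider an MIC whatever the zone.

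Next, classify the results. EUCAST version 15 calls anything above 1 mg/L resistant, while values above 0.001 up to 1 mg/L are "susceptible, increased exposure". Where disc and MIC disagree, use a second method, such as a gradient strip. Sequencing gyrA and parC adds support. Confirmed resistance wins, and a held isolate that you cannot test goes down as "not determined", with an explanation.

Finally, check that 30 mm figure, because it is an unvalidated precaution resting on little evidence. Measure MICs across the full range of zones, using one isolate of this species per person, and plot the two together. Place your trigger near the lower edge of the large-zone cluster. Divide the resistant isolates that passed by all resistant isolates to get the screen's miss rate. For well-validated species such as S. aureus, carry on screening as usual.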